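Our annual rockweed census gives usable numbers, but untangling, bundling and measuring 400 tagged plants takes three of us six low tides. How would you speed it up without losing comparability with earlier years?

I'd keep the measurement the same and do it on fewer plants. Check all 400 tags for survival and obvious breakage, but bundle and measure only a fixed subsample of about 150. Choose it randomly within site and size class, taking a larger share of big plants because they contribute most of the biomass and variance. Weight the results by the inverse of each group's sampling fraction.

You can test this before going out. Draw repeated subsamples of 100, 150 and 200 from your earlier censuses, and take the smallest that reproduces the annual estimates and trends closely enough for your purposes. Recalculate past years for the chosen plants too, so that you have a directly comparable series. Add recruits by your existing rule, or the sample will age over time.

Then cut the handling time. Put bright markers on the rock, list plants in walking order with photographs, and follow the ebb down, since fronds separate more easily while wet. Have two people measuring while the third records and finds the next tag. A measuring pole with a foot that rests beside the holdfast speeds up lengths. Keep the girth position and tape tension unchanged, as small shifts there produce large shifts in estimated weight. Together, these changes might bring you down to three or four tides.

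If mussel threads cause the tangling, though, I'd change to girth 2 to 3 cm above the holdfast, which needs no canopy bundling. Mussels inflate maximum girth, and separating bound shoots breaks your tagged plants. Length times basal girth predicts Ascophyllum weight less precisely and needs its own calibration, from about 200 plants cut outside the plots. Use unfouled plants to link the two methods, and flag past heavy mussel years as possibly high.

If you need individual growth histories for all 400, measure a core group annually and rotate the rest over two or three years. If every plant needs a value every year, use your old data to test whether girth alone predicts your biomass estimates well enough, although you would still have to bundle. Length alone is quicker but misses changes in bushiness.

For any change of tool or measurement, run both methods on about 50 plants of all sizes in the first season, alternating which goes first, so that you have a conversion if they differ.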